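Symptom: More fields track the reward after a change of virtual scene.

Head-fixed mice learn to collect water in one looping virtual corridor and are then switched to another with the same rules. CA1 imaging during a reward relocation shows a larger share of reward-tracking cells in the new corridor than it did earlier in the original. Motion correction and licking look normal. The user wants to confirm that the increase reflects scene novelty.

The usual first move is to reload the original corridor. That leaves the question open, because the new scene still came second, and returning may not restore the baseline. Goal bias in a second environment can outlive its novelty.

Instead, continue training in the second corridor until lap totals match, relocate the reward again, and compare with the pre-switch baseline. A fading increase supports novelty, and an enduring one supports history. Check this on your rig, since labs disagree for unknown reasons. Persistence rests on limited tactile-belt evidence, and virtual scenes may produce only a small increase.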